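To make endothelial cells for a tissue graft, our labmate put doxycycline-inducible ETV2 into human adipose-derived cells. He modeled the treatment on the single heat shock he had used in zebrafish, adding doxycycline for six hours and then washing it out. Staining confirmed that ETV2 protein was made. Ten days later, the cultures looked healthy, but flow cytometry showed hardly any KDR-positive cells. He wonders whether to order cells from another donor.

He should test longer induction before changing donors. His choice makes sense for zebrafish muscle, where one Etv2 pulse gives strong ectopic kdrl:GFP and four pulses 12 hours apart all but abolish it. Human cultures, however, can convert while ETV2 stays on for days. Nobody knows why the systems differ, and direct evidence on hours versus days in human cells is lacking, so he needs his own comparison.

Start all wells together, with TGF-β inhibition and VEGF throughout. Give some wells one, two or four short pulses, and give others ten unbroken days of doxycycline. Include uninduced cells and doxycycline-treated cells without the construct. Measure KDR and viability on day ten.

Then withdraw doxycycline from half of the continuous wells, keep it on the rest, and confirm that ETV2 clears after washout. At a shared later endpoint, score CD31, VE-cadherin and cell survival.

The continuous wells are the most important addition. He can reasonably hope for up to about half of those cells to express KDR, with better maturation after withdrawal.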